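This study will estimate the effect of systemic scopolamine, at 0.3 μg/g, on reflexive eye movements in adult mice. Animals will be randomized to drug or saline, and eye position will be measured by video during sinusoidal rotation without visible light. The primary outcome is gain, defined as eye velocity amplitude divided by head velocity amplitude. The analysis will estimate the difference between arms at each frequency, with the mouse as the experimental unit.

**Conditions for a valid comparison.** Both arms will receive the same eye drops, so that eye treatment cannot be confounded with injection. The default is pilocarpine plus brimonidine 0.2%/timolol 0.5%, which permits tracking in darkness at this dose. Informal experience suggests that pilocarpine alone leaves pupils too wide after scopolamine, which would concentrate missing data in the drug arm.

**Pilot.** No optimal schedule has been defined. A few scopolamine-treated mice will receive standard pilocarpine plus the smallest volume of brimonidine/timolol that covers the eye, and pilocarpine alone on another day. Pupil diameter and lost frames will be summarized through the session's end. Alertness and temperature will be monitored because drops can be absorbed systemically.

**Control check.** Whether the drops affect gain is unknown. A few saline mice will receive both regimens in counterbalanced order on different days, since same-session retesting lowers gain by roughly a tenth.

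**Decision rule.** Adequate tracking throughout with pilocarpine alone will select that regimen for both arms. Reduced control gain, alertness or temperature with the combination will trigger dose adjustment and another pilot. Otherwise, both arms will receive the combination.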